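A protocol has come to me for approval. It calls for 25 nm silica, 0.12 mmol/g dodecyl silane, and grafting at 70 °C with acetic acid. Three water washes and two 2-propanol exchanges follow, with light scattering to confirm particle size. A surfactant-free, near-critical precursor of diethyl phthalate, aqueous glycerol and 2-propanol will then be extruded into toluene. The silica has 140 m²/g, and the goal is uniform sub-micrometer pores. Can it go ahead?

Aggregation during centrifuging is the obvious concern, but the scattering check would catch it. What bothers me is that the cleanup is defined by repetitions and has no endpoint. Dilution can leave enough of an earlier reagent to govern surface charge, and the surface may keep that history after the liquid has been replaced. The protocol could be perfectly reproducible and still deliver the wrong particles.

The silane dose corresponds to 13% coverage, and the catalyst will leave the third wash near pH 3. That combination gives pores of about 10 µm, so we would miss the goal by an order of magnitude. I can't reason my way to this from adsorption barriers, which would favor the less charged particles. It is simply how this system behaves, and its cause is unsettled. Contact angles would move too little to warn us.

I will approve it with an insertion between the water and the alcohol: raise the dispersion to pH 7–8 with 0.1 M NaOH, going by the meter and not by volume added. For this coverage I'll specify 8, and warn that silica dissolves above 10. Partial correction won't do, because pH 3–5 gives steep radial gradients. The two exchanges can then proceed to 30–40 wt% solids, and we will accept the batch only if the fiber core is fine as well as the rim.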